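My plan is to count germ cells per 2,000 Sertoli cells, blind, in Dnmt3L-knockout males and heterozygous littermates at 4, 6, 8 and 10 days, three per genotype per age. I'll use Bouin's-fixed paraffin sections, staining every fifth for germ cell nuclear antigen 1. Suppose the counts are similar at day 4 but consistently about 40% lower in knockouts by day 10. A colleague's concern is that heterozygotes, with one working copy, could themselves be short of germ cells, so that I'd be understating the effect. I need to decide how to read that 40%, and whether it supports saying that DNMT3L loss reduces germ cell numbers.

Let's start with what this counting method relies on. It suits mouse testes in which the antigen marks the germ cells present and Sertoli cells provide a comparable denominator. At days 4 to 10 we have gonocytes, spermatogonia and the earliest spermatocytes, all of which stain well after Bouin's fixation. Could knockout cells be present but unstained? We'd need about two in five to lose the marker, yet similar counts at day 4 suggest that staining doesn't require DNMT3L, and unstained germ cells should be recognisable by their nuclei.

Next, let's look at the denominator. Sertoli cells are still dividing at these ages, so we can't treat them as a fixed reference over time, but we are comparing littermates of the same age. To produce a 40% drop with no germ cell deficit, knockouts would need about 67% more Sertoli cells. That is implausible for a gene whose role in the testis lies in the germ line.

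Now we can put numbers on your colleague's concern. If heterozygotes had, say, 90% of the wild-type count, knockouts would have 0.6 times that, or 54%, making the true deficit 46%. A shortfall in the controls would therefore enlarge the effect, and the conclusion would hold. We also have little reason to expect much of one, because Dnmt3L heterozygous males are fertile with essentially normal spermatogenesis. We'd need wild types only to make a claim about gene dosage or the exact deficit relative to two copies.

So we can read the result as it stands: knockouts have about 40% fewer germ cells per Sertoli cell than heterozygous littermates by day 10, with the deficit emerging after day 4. That supports saying that DNMT3L loss reduces germ cell numbers, while leaving open whether the cause is cell death, slower proliferation or delayed differentiation.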